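Proteins in a complex form a dense knot in an interaction network, while metabolic proteins are more sparsely linked. Because disease genes favour certain functions, they inherit those functions' wiring. Comparing them with random genes usually attributes too much of that wiring to disease.

In super-resolution imaging, a rare protein yields few photons and a speckled outline. Its correlation with a membrane marker probably falls as a result, even if its distribution is unchanged. Both measures mix the property of interest with a bystander: function in one, abundance in the other.

Exercise.

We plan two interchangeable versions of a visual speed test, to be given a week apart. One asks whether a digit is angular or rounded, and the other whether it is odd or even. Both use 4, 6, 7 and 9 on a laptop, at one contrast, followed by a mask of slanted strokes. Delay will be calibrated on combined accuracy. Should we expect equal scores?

Solution. Look for a bystander that follows one version's categories and cuts across the other's. It can lift the first score with no difference in ability.

Detectability is the candidate here. Slanted strokes may hide 4 and 7 best, making a blank impression evidence for "angular", though not for either parity. Suppose that angular digits are seen 30% of the time, rounded ones 70%, and people guess "angular" on 90% of unseen trials. Shape gains (0.9 − 0.5)(0.7 − 0.3)/2 = 0.08, scoring 83% against 75%. Anyone taking shape second could seem to have improved.

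Reusing digits and mask doesn't make the versions equivalent. Run a present/absent pilot with half the trials blank and the mask's position jittered. Compare d′ per person and digit at intermediate delays. Alter individual contrasts and retest until the calculated guessing gain is small beside the change you hope to detect. Use those contrasts in both versions.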